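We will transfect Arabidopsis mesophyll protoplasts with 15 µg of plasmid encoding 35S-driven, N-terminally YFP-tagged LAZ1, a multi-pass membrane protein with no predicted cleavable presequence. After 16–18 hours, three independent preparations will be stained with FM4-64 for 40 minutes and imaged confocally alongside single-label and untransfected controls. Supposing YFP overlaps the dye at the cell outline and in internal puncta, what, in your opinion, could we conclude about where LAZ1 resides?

The dye's timing sets what an overlap means. After 40 minutes, FM4-64 should mark the plasma membrane and early endocytic compartments, including the trans-Golgi network, whereas strong tonoplast staining usually takes hours. Your controls cover bleed-through and chlorophyll fluorescence.

One concern is that N-terminal YFP could hide a targeting signal. That is most serious for signal peptides and transit peptides, and LAZ1 has no such predicted presequence. Multi-pass proteins generally insert through their transmembrane segments and are sorted by cytosolic motifs that need not have a free N-terminus. Wholesale redirection by the tag is therefore unlikely.

Strong transient expression could also enlarge pools along the trafficking route. This limits what relative brightness tells you about the native distribution, although dye-positive puncta are hard to explain as aggregates or retention in the endoplasmic reticulum. Finally, the vacuole presses so close to the surface that tonoplast can pass for plasma membrane. Your existing images can settle that: where chloroplasts separate the two, the plasma membrane runs outside them and the tonoplast bends around their inner face.

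Provided YFP follows the dye outside the chloroplasts, you can conclude that YFP-LAZ1 is present at the plasma membrane and in FM4-64-positive endosomal compartments in these protoplasts. That is reasonable evidence that LAZ1 is an endomembrane protein able to reach those sites. It does not identify the endosome class or establish where most LAZ1 resides at native expression levels.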